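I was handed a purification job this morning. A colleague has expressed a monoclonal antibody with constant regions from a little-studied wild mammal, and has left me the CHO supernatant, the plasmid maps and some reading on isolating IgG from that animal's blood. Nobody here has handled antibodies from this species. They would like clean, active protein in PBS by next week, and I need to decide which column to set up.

Most people would copy the resin from the serum methods, and that was my first thought. But serum can hold several subclasses, and my flask holds one. I could dismiss protein A for no good reason. Flying fox serum IgG favours protein G, after all, and recombinant black flying fox IgG1 still purifies on both, though nobody has confirmed that subclass mixture is why. Defaulting to G also has a cost, since it usually means eluting at pH 2.7 instead of 3.0.

So the plasmid maps come first. I'll identify the subclass and sort the binding claims into those about that subclass and those about whole serum. If this Fc is untested, I'll line it up against human IgG1 and inspect where proteins A and G touch the CH2–CH3 junction. A mostly conserved footprint earns that resin a trial, even with a few changes. It is only a prediction until I run the column.

Assuming A looks reasonable, I'll load clarified supernatant and borrow the conditions that suit bat IgG1. The wash is 25 mM Tris, 25 mM NaCl, pH 7.4, and the elution is 100 mM sodium acetate, 150 mM NaCl, pH 3.0. I'll neutralise straight away and exchange into PBS.

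I must keep the flow-through and run it beside the load and eluate. The heavy chain is the one to watch, because spare light chain will run through regardless. If plenty of intact antibody is unbound and I haven't overloaded, I'll switch to G.

For quality, I want reduced bands around 50 and 25 kDa, allowing small species differences, and a size-exclusion peak where human IgG1 elutes. Last comes antigen binding, with a secondary I've shown to recognise this construct. If the ELISA reads lower than a human control, I'll examine detection before blaming the purification. I shouldn't promise a yield yet, since binding alone says little about capacity.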